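Timing EdU labeling of hair cell regeneration after gentamicin

In the larval zebrafish lateral line, expect EdU given after a 24-hour gentamicin exposure to miss some or all of the regenerative increase in labeled hair cells over untreated controls. This warning rests on bench experience. Hair cells do regrow within 48 hours of washout, so a flat EdU result alone does not show that regeneration failed. Giving EdU with the gentamicin detects an increase, making it a workable schedule, though not a proven better one.

One unproven explanation is that precursors finish replicating their DNA before washout. Alternatively, division may continue afterward but be hidden by normal growth or too short a chase. In that case, labeling during exposure would count only the early divisions.

1. At 4 days post fertilization, give 200 µM gentamicin and 500 µM EdU in embryo medium for 24 hours at 28.5°C. Give control siblings EdU alone. Allow about ten larvae per group at each fixation time.
2. Wash three times, and fix some larvae from each group to count hair cells at washout.
3. Let the rest recover in plain medium for 48 hours, then fix.
4. Detect EdU by click chemistry, then stain with anti-otoferlin (HCS-1, 1:100) and DAPI (2 µg/ml, 10 minutes).
5. Count EdU-positive hair cells in neuromasts P1 to P3 through 12 optical slices 1 µm apart. Count total hair cells in P1 to P9 under the microscope. Express both as each larva's average per neuromast.
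6. Estimate regeneration independently of EdU as hair cells per neuromast after recovery minus the group's mean at washout.

To check timing, give treated and untreated wild types 24 hours of EdU during exposure or from washout, each with a 48-hour chase. If only one window shows extra labeled hair cells in treated larvae, use it. If both do, label across both. If neither does, confirm killing, regrowth and EdU detection.

When comparing mutants, remember that fewer labeled hair cells can reflect poorer survival as well as less division.

The warning comes from wild types at this dose, duration and age. Whether it extends to other gentamicin regimens, other drugs or older fish is not established. Ordinary EdU labeling of undamaged larvae needs no change, and neither does measuring regrowth by total hair cell counts.

If you cannot run the timing check for a day-long gentamicin exposure, give EdU with the drug and report the counts as hair cells derived from precursors labeled during exposure.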